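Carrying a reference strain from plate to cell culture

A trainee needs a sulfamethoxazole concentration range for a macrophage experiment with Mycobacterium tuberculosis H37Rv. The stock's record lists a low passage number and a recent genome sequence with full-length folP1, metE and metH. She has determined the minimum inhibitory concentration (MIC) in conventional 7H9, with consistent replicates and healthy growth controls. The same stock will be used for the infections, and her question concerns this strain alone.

Conventional broth can greatly underrate a sulfonamide when the strain has defective MetH, as CDC1551 does. Such bacteria depend on MetE to return methylfolate to use. Vitamin B12, absent from the broth but apparently available in host cells, switches MetE off and leaves folate trapped. For those strains, one compares unsupplemented, B12, and B12-plus-methionine MICs with those of an intact reference.

The trainee's H37Rv has full-length metH. When B12 represses MetE, MetH uses that same vitamin to keep folate cycling. No large shift is expected, and she can proceed with the MIC she has.

She should bracket it in twofold steps, for example from one quarter of the MIC to four times the MIC, keeping the solvent concentration constant. After confirming that the macrophages tolerate these doses, she should treat infected cultures in their usual serum-containing medium. Colony counts at 0 and 72 hours, compared with solvent-only wells, will show whether each dose slows growth or reduces bacterial numbers. She can report the outcome as the drug's activity against H37Rv in that cell model.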